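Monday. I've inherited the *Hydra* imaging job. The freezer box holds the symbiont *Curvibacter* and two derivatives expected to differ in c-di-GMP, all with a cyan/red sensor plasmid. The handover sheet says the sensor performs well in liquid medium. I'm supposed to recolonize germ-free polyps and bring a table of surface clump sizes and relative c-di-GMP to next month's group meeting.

These images come from living cells making fluorescent protein: cyan constantly, and more red as c-di-GMP rises. So my highest strain runs the sensor hardest. If that loosens its clumps on a polyp, I'll record a falsely small size and a ratio from disturbed cells. Liquid medium wouldn't necessarily warn me, and no threshold adjustment could undo it.

I therefore need plain constitutive GFP versions in their own polyps, at equal inocula and imaging times. They get most of the animals and supply every size and count, including zeros.

Then I'll check whether each sensor version reproduces its partner's area, number and compactness, reddest strain first. A wild-type match clears only wild type. Constitutive mCherry can settle which construct is odd.

For matching strains, I'll outline in cyan and divide red by cyan after subtracting each background. For the rest, my table will say "not reliably measurable on the host," with medium readings marked indirect.

The precedent is just one sensor in one strain, cause untested, so ours may pass throughout.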